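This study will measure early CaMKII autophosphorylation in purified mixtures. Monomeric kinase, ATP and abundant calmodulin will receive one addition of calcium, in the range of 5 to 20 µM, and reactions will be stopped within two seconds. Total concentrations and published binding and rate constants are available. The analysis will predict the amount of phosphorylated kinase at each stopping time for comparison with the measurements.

Calcium is limiting and the reactions are brief, so calmodulin will seldom fill completely. Estimating its fully loaded form at equilibrium could inflate phosphorylation a hundredfold or more, swamping the severalfold underestimate from letting only that form bind kinase. We will therefore integrate mass-action equations for nine loading states (zero to two ions per lobe), each free or kinase-bound, with calcium conserved. Paired subunits will phosphorylate at about 1 per second when fully loaded and 10 to 20 times slower with one lobe loaded. Because the expected gap is experimentally unvalidated, we will check both calculations against our measurements.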